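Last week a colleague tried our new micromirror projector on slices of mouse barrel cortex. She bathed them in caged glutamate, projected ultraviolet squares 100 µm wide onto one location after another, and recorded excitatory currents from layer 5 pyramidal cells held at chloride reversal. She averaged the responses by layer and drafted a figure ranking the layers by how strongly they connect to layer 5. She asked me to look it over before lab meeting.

The ranking is premature. Like a laser spot, each square also excites parvalbumin (PV) interneurons, which fire first and apparently keep neighboring excitatory cells from spiking. Her holding potential cannot restore those missing spikes, and the loss differs between layers. She should express halorhodopsin in PV cells and map each neuron with and without 593 nm light, applied from 7 ms before to 60 ms after each flash. This avoids the epileptiform activity that GABA-A blockers cause. She should then rank layers from the silenced maps and report each layer's silenced-to-control ratio.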